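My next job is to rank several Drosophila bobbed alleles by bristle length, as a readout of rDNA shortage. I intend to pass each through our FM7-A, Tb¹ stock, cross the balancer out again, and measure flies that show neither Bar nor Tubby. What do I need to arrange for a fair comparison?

I need a different balancer. This one should be treated as an X;4 translocation, with its X tip and rDNA on an unmarked fourth chromosome. Affected balancer males die without that fourth, so the stock retains it. Selecting against Bar and Tubby removes only the large piece. The small piece can persist in healthy flies with normal X chromosomes, and its rDNA masks bobbed, so a severe allele could look mild. I will start from the original bobbed stocks and use an intact balancer from a background that never carried that fourth.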